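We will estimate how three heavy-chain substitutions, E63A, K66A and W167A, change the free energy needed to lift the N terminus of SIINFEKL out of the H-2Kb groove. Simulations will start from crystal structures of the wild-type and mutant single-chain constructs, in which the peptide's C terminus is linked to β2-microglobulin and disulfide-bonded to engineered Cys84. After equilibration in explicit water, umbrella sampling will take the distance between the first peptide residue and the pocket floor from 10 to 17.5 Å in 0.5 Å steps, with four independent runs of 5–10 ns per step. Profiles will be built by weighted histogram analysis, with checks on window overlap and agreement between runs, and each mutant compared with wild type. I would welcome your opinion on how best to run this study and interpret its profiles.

My first question is whether the linker and Cys84 disulfide could distort the release energy. They restrain the F-pocket end, roughly 20 Å from the A pocket, while a 7.5 Å lift should mainly peel away the first two or three residues. The Phe5 and Leu8 anchors should stay seated even without a tether. To change the comparison, the tether would have to affect each mutant differently by roughly 1 kcal/mol, which seems unlikely for substitutions clustered at the opposite end. Its contribution should largely cancel, and it usefully prevents complete escape.

I take slow relaxation more seriously. Water entry, side-chain rearrangement and sideways peptide motion can outlast 5–10 ns, and overlapping histograms would not reveal that. Errors of roughly 1 kcal/mol are plausible, enough to reorder similar mutants but less likely to hide a large effect. The four runs test this well if they begin from separately generated pulling paths.

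So I would run the study as planned. I would define the floor using the same β-sheet backbone atoms throughout, keep terminal protonation consistent, discard each window's initial relaxation, and extend windows where runs or trajectory halves disagree. I would zero each profile at its bound minimum and compare a common released region, confirming that the A-pocket hydrogen bonds have broken. A smaller rise than wild type means easier N-terminal release, with differences inside the between-run uncertainty left unranked. I would report these as relative costs of local opening, which are distinct from whole-peptide binding affinities.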